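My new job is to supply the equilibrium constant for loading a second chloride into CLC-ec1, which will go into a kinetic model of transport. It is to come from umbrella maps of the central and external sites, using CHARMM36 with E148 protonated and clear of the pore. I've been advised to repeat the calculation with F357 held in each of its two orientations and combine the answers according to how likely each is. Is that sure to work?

Without this, short windows miss the two-ion minimum, and my constant inherits whichever rotamers they visited. So yes, it works for exposing that dependence: the minimum appears with χ1 restrained around −160° and vanishes around −70°. It doesn't promise that the well survives weighting.

I'll calculate both maps, plus χ1 profiles at each occupancy, converged from both rotamers. Then I'll set the maps' relative heights from the profiles and add their Boltzmann factors. The modelers get the constant from that combined surface, even if it means weak binding.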